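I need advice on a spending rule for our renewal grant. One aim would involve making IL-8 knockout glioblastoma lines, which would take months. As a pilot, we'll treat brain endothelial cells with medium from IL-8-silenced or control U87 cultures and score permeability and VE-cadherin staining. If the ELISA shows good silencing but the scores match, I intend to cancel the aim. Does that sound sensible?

That rule could cancel a sound aim, because undiluted U87 medium may obscure what the knockdown does. At 1:20, IL-8 silencing cuts the induced permeability and stops VE-cadherin from redistributing.

Have the pilot compare both media, from matched cell counts, at full strength and at 1:20, and put both results in the renewal. If neither shows a gap, try a dilution giving a partial control response, then a neutralising antibody, before cancelling. Fund the aim if there is a clear undiluted effect, or a diluted one that replacing the missing IL-8 reverses.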